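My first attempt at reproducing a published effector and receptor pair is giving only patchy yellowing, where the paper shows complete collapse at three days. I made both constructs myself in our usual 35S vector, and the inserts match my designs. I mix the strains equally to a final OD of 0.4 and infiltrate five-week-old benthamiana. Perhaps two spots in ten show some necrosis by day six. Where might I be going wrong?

My first suspicion is that your designs differ from the published constructs, especially at the start of the effector. Compare them with the paper's methods, then work down this list.

1. The effector may have the wrong boundaries. For an intracellular NLR, it often needs its signal peptide removed and a new ATG, since secretion can leave little inside the cell and give just this weak response. Removing too much can also weaken recognition, so copy the published start residue even if a predictor cuts later. If it isn't stated, test the full-length protein beside the predicted mature form, adding a deletion of 20 to 26 residues if the predicted signal peptide exceeds about 30. For a cell surface receptor, the effector needs a working signal peptide, often that of PR1a.

2. A tag or allele may differ. Many NLRs tolerate N-terminal tags poorly, and some effectors need a free C terminus. Copy the published arrangement or go untagged, and check both alleles and any partner protein the authors included.

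3. Expression may be too low. Your mix gives only OD 0.2 per strain, so try 0.4 to 0.5 each. Resuspend fresh cultures in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone for two to three hours. Match the paper's Agrobacterium strain, and try adding p19 at OD 0.1.

4. The plants may be responding poorly. Use the youngest fully expanded leaves of plants that aren't flowering, ideally at four weeks, and keep them around 22 °C, because many receptors weaken towards 28 °C.

To separate these in one experiment, put your current mix, the stronger mix, each construct alone, 35S GFP and a known cell death trigger such as INF1 on the same leaves across six plants. Weak GFP or INF1 responses point to the plants or infiltration. If both are strong and the higher OD doesn't help, suspect the constructs. If they are tagged, blot samples taken at 24 to 48 hours, before any collapse. Include an empty vector spot too, as Agrobacterium alone can cause yellowing by day six.

Meanwhile, request the authors' plasmids. Pairing each of theirs with your partner construct will show which one needs rebuilding.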